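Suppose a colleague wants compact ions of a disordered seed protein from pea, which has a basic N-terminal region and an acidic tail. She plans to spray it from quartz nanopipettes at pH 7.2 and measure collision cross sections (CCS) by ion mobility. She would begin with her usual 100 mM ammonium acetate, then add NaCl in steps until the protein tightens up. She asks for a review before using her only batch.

The salt additions could take her away from the ions she wants. In acetylated α-synuclein, another disordered protein with oppositely charged ends, NaCl can almost eliminate the compact ions sprayed from nanopipettes. That direction reflects expansion in solution, probably because salt screens attraction between the ends. More ammonium acetate alone can also raise CCS. For the pea protein this is a risk to test, since a different charge pattern might change the outcome.

The most useful revision is to start at 20 mM ammonium acetate without NaCl. She should keep one aliquot in 100 mM as a check, using the same pH, protein concentration, emitter size and gentle settings.

For each sample, she should weight every charge state's CCS distribution by its intensity and add them together. Looking at just one charge state would hide any movement of signal into higher ones. She should then compare the compact fraction and the absolute compact signal.

She should keep salt low unless the saltier aliquot gives more compact ions. If the two agree, she should choose for stability and signal.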